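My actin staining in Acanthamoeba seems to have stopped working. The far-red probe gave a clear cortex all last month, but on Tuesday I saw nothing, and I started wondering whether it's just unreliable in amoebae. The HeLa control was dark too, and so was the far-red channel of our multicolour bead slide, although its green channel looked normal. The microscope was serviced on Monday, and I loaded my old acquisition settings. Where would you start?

Start with the microscope's far-red light path. The beads don't depend on your probe, so Monday's service is the likely culprit. Using the bead slide, check these in order:

1. Your saved settings may now select the wrong filter, laser or detector. Build a fresh far-red channel, around 640 nm excitation and 660 to 720 nm emission, and save it if the beads reappear.
2. The source may be disabled or unplugged. Look for red light on paper above the objective, avoiding the eyepieces. If there's none, check power and shutters.
3. A filter or dichroic may have been moved, so compare positions with the software's list.

If it's still dark, send the engineer both bead images and borrow another microscope. Once the beads are bright, retry freshly stained HeLa and amoebae.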